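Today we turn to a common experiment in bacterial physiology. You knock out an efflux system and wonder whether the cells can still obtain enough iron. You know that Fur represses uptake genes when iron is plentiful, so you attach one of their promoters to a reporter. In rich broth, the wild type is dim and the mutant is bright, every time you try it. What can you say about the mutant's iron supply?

So far, you can say only that expression rose. A promoter can answer to several regulators, and repetition will not tell you which one acted. When *Vibrio cholerae* lacks RND efflux in LB, *hutA* goes up because the envelope stress regulator CpxR induces it. Other Fur targets stay put.

Would adding iron help you decide? No, because iron also switches Cpx off. So does removing siderophore synthesis, which suggests that trapped siderophore causes the stress. Your culture dims under either explanation.

Instead, measure several Fur targets from different operons, check that a chelator induces them, and calculate each mutant-to-wild-type ratio. Follow Cpx with a *cpxP* reporter. Then delete *cpxR* in both strains and calculate those ratios again.

If several stay high without CpxR, you have support for Fur derepression. If only one was high and its increase vanishes, credit Cpx and report no evidence of iron limitation in that broth. Our example rests on one background in one medium, so find out what controls your own promoters.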